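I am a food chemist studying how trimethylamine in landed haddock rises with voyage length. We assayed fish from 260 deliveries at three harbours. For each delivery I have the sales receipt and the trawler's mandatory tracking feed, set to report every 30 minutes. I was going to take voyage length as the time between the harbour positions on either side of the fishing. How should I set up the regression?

Repair the predictor before fitting anything. Even compulsory trackers go quiet at the quay, and about an eighth of voyages may have no harbour position at one end. Fresh fish then get assigned two voyages' worth of time, which can flatten your slope. Merely marking gaps supplies no correct duration.

Discard impossible speeds and draw a zone around each harbour, excluding fishing grounds and through traffic. For every gap, subtract the time needed to steam in and back out: gap − (distance to harbour before + distance after)/transit speed. If enough remains for unloading, and the boat was heading in beforehand and out afterwards, split the voyage. Set that threshold per harbour from known voyages, and confirm calls against receipts by boat, date and area.

Time each end at the quay using distance over speed, or, for large zones, that harbour's mean inbound or outbound passage from complete tracks. The gap's midpoint could include hours spent moored.

Plot the longest voyages to catch remaining merges, then regress trimethylamine on the corrected durations.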